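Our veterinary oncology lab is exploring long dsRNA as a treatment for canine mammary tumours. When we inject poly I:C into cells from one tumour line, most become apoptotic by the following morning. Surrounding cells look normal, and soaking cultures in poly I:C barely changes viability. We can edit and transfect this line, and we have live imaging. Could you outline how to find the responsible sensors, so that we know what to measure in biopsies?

The usual first move would be to screen cytosolic sensors alone. However, normal neighbours tell you nothing about endosomes within injected cells, and surviving a soak does not mean the RNA went undetected. In HeLa, endosomal TRIF signalling turns lethal when PKR blocks translation and cFLIP, a short-lived brake on caspase 8, is lost. Dog cells may differ, so test that partnership directly.

1. Make PKR, TRIF, PKR/TRIF and MAVS knockouts. Inject them alongside the parental line and follow individual cells from 3 to 24 hours, because a morning count can miss delayed death. This comparison matters most. HeLa-like behaviour would mean partial rescue without TRIF, complete rescue without both PKR and TRIF, and continued death without MAVS.

2. Before injection, give separate cultures six hours of 20 µM chloroquine or 20 mM ammonium chloride to inhibit acidification. Stain for G3BP1 and TIAR to check that protected cells still make stress granules, indicating active PKR.

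3. Stimulate endosomes with 5 µg/ml poly I:C in the medium, looking for nuclear IRF-3 without granules. Activate PKR independently using 10 nM coumermycin in PKR knockouts expressing gyrase B–PKR. Include a kinase-dead fusion, and increase the dose to establish whether partial killing has plateaued.

4. Apply the stimuli singly and jointly in those cells. Multiply the two separate surviving fractions. Combined survival below that value suggests synergy, which should vanish when TRIF is deleted.

5. Blot both cFLIP isoforms and cleaved caspase 8 with antibodies validated for dog. If the mechanism holds, cycloheximide or cFLIP knockdown will sensitise cells to external RNA, and extra cFLIP will partly rescue joint stimulation.

6. Delete TLR3 itself, since TRIF loss and these nonspecific drugs only implicate it indirectly. The route from injection site to endosome remains unknown.

Choose biopsy markers afterwards, considering TLR3, TRIF and cFLIP alongside PKR if cooperation is confirmed.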